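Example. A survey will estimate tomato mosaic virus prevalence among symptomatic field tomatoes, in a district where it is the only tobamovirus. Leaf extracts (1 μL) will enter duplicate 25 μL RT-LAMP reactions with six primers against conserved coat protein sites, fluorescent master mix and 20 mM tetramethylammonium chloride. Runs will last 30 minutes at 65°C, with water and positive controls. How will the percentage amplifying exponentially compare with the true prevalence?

The fluorescence reports accumulating DNA, so an exponential curve means that something has amplified, without itself identifying the template. The question is what else could produce that curve, and what could suppress it.

Related viruses are the obvious alternative source. Tobacco mosaic and tomato brown rugose fruit viruses share coat protein sequence with tomato mosaic virus, and conserved primers might recognise them. They would have to be present in an appreciable share of plants to inflate the estimate, however, and this district has no other tobamovirus. Unrelated pathogens and tomato nucleic acids are very unlikely to match the multiple sites that LAMP requires.

If the virus were absent altogether, any signal would come from primers amplifying one another or from contamination. Primer artefacts tend to appear late, and both the tetramethylammonium chloride and the 30-minute limit work against them. Water controls would reveal a recurring artefact or reagent contamination, while ordinary clean sampling limits transfer between leaves. Uninfected samples should therefore stay flat.

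A true signal could be hidden by leaf inhibitors or primer mismatches. Yet the extract is diluted 25-fold, LAMP is fairly tolerant of plant material, and the primer sites are conserved. The virus also reaches very high concentrations in symptomatic leaves, typically orders of magnitude above the detection limit, so sensitivity would have to collapse before many infections were missed. Only the occasional very early infection is likely to escape.

With the controls behaving, the percentage amplifying exponentially should closely match the true prevalence of tomato mosaic virus among symptomatic plants in the district, within sampling error. Plants whose symptoms have other causes will correctly read negative, and the survey can proceed as planned.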